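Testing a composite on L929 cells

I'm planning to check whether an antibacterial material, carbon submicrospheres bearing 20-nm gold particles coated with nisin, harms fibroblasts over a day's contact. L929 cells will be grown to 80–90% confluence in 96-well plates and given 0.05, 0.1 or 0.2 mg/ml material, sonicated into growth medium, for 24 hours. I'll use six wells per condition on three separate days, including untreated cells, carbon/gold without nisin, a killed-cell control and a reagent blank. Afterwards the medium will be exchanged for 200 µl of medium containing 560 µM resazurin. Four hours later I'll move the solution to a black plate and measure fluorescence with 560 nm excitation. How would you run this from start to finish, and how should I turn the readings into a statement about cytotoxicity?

During exposure, the spheres settle onto the fibroblasts, and some stick or are engulfed, surviving the medium exchange. These could fluoresce, reduce resazurin or adsorb its product. However, a 200 µl dose contains at most 40 µg of material, some leaves with the exchange, and most of the remainder stays behind at transfer. Carbon, gold and nisin are unlikely to rival a metabolizing monolayer as reductants, and abundant resazurin should compete for adsorption sites.

The cells then spend four hours in 560 µM resazurin, roughly ten times the usual concentration. This can stress them and absorbs much of the light, but all wells share the brief exposure. With 112 nmol per well, conversion should remain fractional, so attenuation stays similar and dye exhaustion is unlikely. Relative readings should hold, which a cell dilution series can confirm.

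To run it, seed evenly, dose with freshly sonicated suspensions, and include cell-free particle wells processed identically. After 24 hours, inspect morphology, rinse gently and add warm resazurin medium without letting wells dry. Incubate for four hours in darkness, transfer equal volumes without disturbing the deposit, and read from above at 560 nm excitation and about 590 nm emission. Calculate 100 × (sample − blank)/(untreated − blank) for each day, then report the mean and spread across days. Killed cells and particle-only wells should lie near the blank, and the carbon/gold comparison shows nisin's contribution. Values of at least 70%, the conventional threshold, support the statement that the material was not cytotoxic to L929 cells by metabolic activity at that dose over 24 hours, while lower values indicate cytotoxic potential.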